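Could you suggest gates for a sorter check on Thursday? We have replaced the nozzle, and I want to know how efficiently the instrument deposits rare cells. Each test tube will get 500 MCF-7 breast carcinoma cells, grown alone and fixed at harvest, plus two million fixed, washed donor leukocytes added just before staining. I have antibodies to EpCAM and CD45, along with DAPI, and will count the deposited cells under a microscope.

Tumor cells can pick up CD45 from vesicles during hours spent with living leukocytes, which is one reason a CD45-negative gate can lose them in patient blood. Your cells grew alone and were fixed before meeting any leukocytes, so they had no such opportunity. The conventional gate is right for this check.

Select DAPI-positive singlets and sort the EpCAM-positive, CD45-negative events. Run a leukocyte-only tube through the same gates for background. For each spiked tube, divide the number of tumor cells you find under the microscope by 500 to obtain recovery.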